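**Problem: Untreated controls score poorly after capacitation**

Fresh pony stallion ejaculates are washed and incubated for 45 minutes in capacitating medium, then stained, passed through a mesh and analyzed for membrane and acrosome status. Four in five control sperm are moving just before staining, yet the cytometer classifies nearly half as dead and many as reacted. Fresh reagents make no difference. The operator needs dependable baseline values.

Staining live sperm and filtering or gating out aggregates is standard, but here it selectively discards motile cells, which bind one another in this medium. Expect integrity to be understated by around 25 points, with total acrosome reaction overstated.

Apply a fixable dead-cell stain and fix with 2% paraformaldehyde first, so later membrane damage cannot alter the answer. After washing, separate the sperm using 1% Triton X-100, then Accumax. Counterstain with FITC-PSA, which now lights up intact acrosomes. Percent membrane-intact minus percent motile should be near zero or positive. Otherwise, check microscopically for surviving aggregates.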